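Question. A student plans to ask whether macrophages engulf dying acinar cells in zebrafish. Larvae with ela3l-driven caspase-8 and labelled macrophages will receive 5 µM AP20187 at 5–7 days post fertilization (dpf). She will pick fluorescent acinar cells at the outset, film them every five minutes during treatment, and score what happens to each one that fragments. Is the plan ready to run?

Model answer. The treatment may reach only part of its target population, which causes errors whenever a conclusion assumes that none was missed. A tracer that skips the earliest-born cortical neurons, for instance, gets them assigned to the wrong class.

Cells will indeed escape here. Acinar tissue is still dividing rapidly at 5–7 dpf, and about 6% remains and regrows. Anyone seeking recovery from progenitors should therefore treat at 7–9 dpf.

This student, however, scores only cells that she watches die. Survivors enter neither her numerator nor her denominator, and later regrowth cannot change whether a filmed corpse was engulfed. She should go ahead at 5–7 dpf as planned.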